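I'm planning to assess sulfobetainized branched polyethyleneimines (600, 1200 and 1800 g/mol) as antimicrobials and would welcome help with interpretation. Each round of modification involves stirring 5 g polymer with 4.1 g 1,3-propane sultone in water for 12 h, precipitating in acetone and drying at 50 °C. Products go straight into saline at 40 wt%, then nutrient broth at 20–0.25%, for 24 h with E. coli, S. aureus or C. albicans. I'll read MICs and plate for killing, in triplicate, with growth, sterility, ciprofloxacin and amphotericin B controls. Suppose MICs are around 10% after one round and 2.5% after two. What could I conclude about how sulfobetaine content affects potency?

Each round adds about 34 mmol of sultone, against roughly 116 mmol of nitrogen in 5 g of starting polymer. Reaction with a primary or secondary amine leaves a protonated amine, while hydrolysis in water makes 3-hydroxypropanesulfonic acid, which also protonates the polymer. Acetone precipitation will not reliably remove that acid once it is held as a salt.

Could this shift the broth's pH enough to matter? At 2.5–10%, the product supplies roughly hundreds of millimolar amine groups or more, overwhelming weakly buffered nutrient broth. One round uses about 0.3 equivalents per nitrogen and may leave the material alkaline. Two bring the total to roughly 0.6–0.8, depending on how you scale the second, and could make it distinctly acidic. The products would thus be tested at different pH values, which can inhibit growth directly and also change the polymer's charge. None of your controls would reveal this, and plating would not distinguish killing by acid from killing by polymer.

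Neutralize the products, remove small molecules with a desalting method that retains these short chains, and measure substitution by NMR. Then repeat in buffered medium, checking pH at each concentration and including osmolality-matched controls.

As planned, you could conclude only that the twice-treated preparation inhibits growth at a fourfold lower concentration. You could not attribute that to sulfobetaine content unless the difference survives purification and pH matching.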